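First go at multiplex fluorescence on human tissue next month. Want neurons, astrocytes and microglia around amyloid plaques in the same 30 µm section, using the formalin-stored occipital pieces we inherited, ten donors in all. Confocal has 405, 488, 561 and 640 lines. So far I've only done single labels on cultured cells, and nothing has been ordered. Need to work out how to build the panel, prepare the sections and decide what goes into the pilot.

I'd put plaques on 405 with methoxy-X04, GFAP on 488, NeuN on 561 and Iba1 on 640, where autofluorescence is lowest. Order chicken anti-GFAP, mouse anti-NeuN and rabbit anti-Iba1, with highly cross-adsorbed donkey secondaries, and skip DAPI. For NeuN, choose Abcam ab104224, which can work after years in formalin where rabbit ab177487 fails. Mouse anti-HuC/D at 1:100 is your fallback. Methoxy-X04 favours fibrillar plaques, so if diffuse deposits matter, you'll need an amyloid antibody from a fourth host.

Check fixation times and pathology reports first, since some donors may lack occipital plaques. Compare similarly fixed donors, because storage can weaken NeuN and Iba1 while strengthening GFAP. Wash the pieces in PBS for a day or two, sink in 30% sucrose, cut frozen and store in cryoprotectant at −20 °C.

Retrieve floating sections at 80 °C for 30 minutes, then block in 5% donkey serum with 0.3% Triton. Give primaries 48 to 72 hours at 4 °C, starting around 1:1,000 for GFAP, 1:500 for Iba1 and 1:1,000 to 1:5,000 for NeuN, then secondaries overnight at 1:500. Add the plaque dye, then quench lipofuscin with TrueBlack, avoiding detergent afterwards.

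Fixation effects vary between labs and may differ in fluorescence, so pilot the shortest and longest fixed donors with plaques. Compare citrate pH 6 with Tris-EDTA pH 9 using single labels, then combine them, including unstained and secondary-only sections. Scan sequentially and check that labelling reaches the middle of the stack. Look at the unstained section first, because lipofuscin can pass convincingly for material inside microglia.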